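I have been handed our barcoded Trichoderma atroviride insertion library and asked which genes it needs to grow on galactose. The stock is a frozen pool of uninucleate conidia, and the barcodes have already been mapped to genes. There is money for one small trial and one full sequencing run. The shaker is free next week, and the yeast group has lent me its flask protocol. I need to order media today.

I'll order agar. Shaken mycelium can give replicate fitness correlations around 0.1, whereas new conidia from plates should give nearer 0.6, perhaps because spores repackage nuclei into mixable units.

I'll save some fresh conidia as a reference, plate the rest on galactose and glucose minimal agar, and harvest new conidia after about 84 hours at 28 °C. Fitness is log2(final barcode share / reference share), averaged per gene. Requiring depletion against glucose too will filter out generally poor sporulators. The evidence for this is thin, so my trial must check replicate agreement.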